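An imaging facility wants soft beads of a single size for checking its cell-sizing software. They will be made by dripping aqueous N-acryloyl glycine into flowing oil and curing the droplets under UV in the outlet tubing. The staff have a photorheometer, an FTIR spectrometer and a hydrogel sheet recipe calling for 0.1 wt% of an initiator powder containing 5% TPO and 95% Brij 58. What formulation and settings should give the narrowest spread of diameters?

Each bead inherits its size from a droplet, so begin at the nozzle. Interfacial tension γ holds the growing drop against drag and inertia. The relevant ratios are Ca = μU/γ for the oil and We = ρU²d/γ for the aqueous phase, where μ is viscosity, U velocity, ρ density and d nozzle diameter. Small values give regular dripping, while large values give jetting and scattered sizes.

The powder is nineteen parts surfactant to one part initiator. Adding it lowers γ and raises both ratios, so the sheet recipe can wreck uniformity at otherwise suitable flows. Cure, however, also depends on monomer concentration and exposure. It follows that these two should do the work while the powder is minimized.

1. Use 25 wt% monomer, which gels in seconds as a film, whereas dilute solutions take minutes. Stay near pH 3 for speed, and omit calcium, which encourages satellite drops.

2. Lower the powder tenfold at a time on the photorheometer and take the lowest loading that gels reliably. This choice matters most. Without a screen, use 0.001 wt% whole powder: disperse 10 mg in 10 g of water, then include 10 mg of stock per gram of aqueous phase.

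3. Allow at least ten film gel times under UV, starting near 20 minutes. Since time equals illuminated volume divided by total flow, 2.7 mL/h requires 0.9 mL of FEP tubing.

4. Adjust the flows until dripping is steady, then recalculate the exposure.

5. Measure about 100 beads in oil, seeking a standard deviation below 10% of the mean, and check conversion by FTIR. Debris or turbidity calls for longer exposure first. Small, variable beads call for less powder or flow. Fused beads suggest merging before gelation.

The surfactant's role is inferred and the loading at which trouble begins is unknown. If a weak lamp or heavy oxygen ingress forces you to add initiator, measure the sizes again.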